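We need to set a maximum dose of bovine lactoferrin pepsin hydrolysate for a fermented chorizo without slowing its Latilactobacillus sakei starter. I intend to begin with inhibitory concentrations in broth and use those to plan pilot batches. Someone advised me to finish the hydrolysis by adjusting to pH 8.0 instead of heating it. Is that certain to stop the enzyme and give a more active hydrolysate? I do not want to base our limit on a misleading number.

Yes, it stops the enzyme, because pepsin is inactive at pH 8.0. And yes, it gives the more active hydrolysate against the L. sakei strain for which this is established, by a factor of about twenty in broth compared with 80 °C for 15 minutes. Other starters and chorizo itself still need checking. A limit based on heated material could be far too generous for an unheated ingredient.

After digestion, run in 1 M NaOH gradually, with stirring, to pH 8.0. Test this whole hydrolysate on your starter, with an enzyme and salt blank to account for the salt you have introduced.

Should production want heating, divide several independent digests. Adjust one portion directly, and heat and cool the other before equalizing pH, salt and volume. With an inhibitory unheated portion and an inactive blank, a difference of no more than twofold makes heating acceptable. Fourfold or greater weakening means staying with NaOH.

Plan your pilot doses from the hydrolysate stopped at pH 8.0, and set the final limit from acidification in those batches.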